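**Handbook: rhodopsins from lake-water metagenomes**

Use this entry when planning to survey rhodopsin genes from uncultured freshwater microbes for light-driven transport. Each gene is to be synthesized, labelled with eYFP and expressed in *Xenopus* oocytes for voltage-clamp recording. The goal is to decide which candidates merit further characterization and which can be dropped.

1. **Never drop a candidate on its direct fusion alone.** A tag joined straight to the C terminus silences or greatly weakens the diatom pump FcR1 in oocytes.
2. **Trim the N terminus and add a leader.** Use rat gastric H+/K+-ATPase β-subunit residues 1–105, then *Coccomyxa subellipsoidea* rhodopsin residues 1–10, because even unmodified pumps can seem inactive.
3. **Build three versions sharing that leader.** Make them untagged, directly tagged, and with eYFP preceded by Kir2.1's Golgi trafficking signal and followed by its ER export signal. The trafficking signal rescues eYFP-tagged FcR1.
4. **Record them in one batch with a known pump.** This exposes poor oocytes. Inject 30 ng of cRNA and allow two to three days with 1 µM all-trans-retinal, which the current needs.

Is the rescue certain to work? No. It works for FcR1, but neither the problem nor the remedy is assured for lake rhodopsins.

Keep direct fusions that give adequate current, and otherwise take a responding alternative. If only the control works, check surface expression or use another assay before dropping the gene.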